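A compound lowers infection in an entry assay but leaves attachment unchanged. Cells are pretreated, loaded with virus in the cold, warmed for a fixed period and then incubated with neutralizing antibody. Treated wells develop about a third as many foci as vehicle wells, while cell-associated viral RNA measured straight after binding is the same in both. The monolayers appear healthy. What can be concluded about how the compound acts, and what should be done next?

The compound most likely acts after attachment, but this doesn't yet show that it blocks entry. Foci require internalization, penetration, uncoating and gene expression, so inhibiting any of these could give the same result, as could damage to virions that still bind.

I would do a time-of-addition experiment first. Add compound at warming or 0.5, 1, 2 and 4 hours later, alongside a known entry inhibitor, and include a washout after the entry period. Losing activity on the same schedule as that inhibitor points to entry, while continued activity suggests replication.

Then narrow it down:

- Vary the warm period before antibody from 0 to 120 minutes, with early points, and extend it if counts are still rising, since escape takes minutes to hours depending on the virus, cells and antibody. Counts that catch up indicate slower entry, though not necessarily slower uptake, whereas a lower plateau suggests fewer particles succeed.
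- Strip surface virus with protease after warming and measure protected RNA, using an unwarmed control. Less RNA indicates an uptake defect, while normal amounts point to a later step.
- Incubate virus with compound, then dilute below the active concentration before titrating, to detect direct inactivation.
- Bypass entry by transfecting infectious RNA or a replicon, if available. Continued inhibition shows an effect after entry.

Run a dose response with an ATP viability assay too, since healthy-looking cells can be metabolically impaired. If uptake is normal but the effect is early, check endosomal acidification, which weakly basic compounds often disrupt.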